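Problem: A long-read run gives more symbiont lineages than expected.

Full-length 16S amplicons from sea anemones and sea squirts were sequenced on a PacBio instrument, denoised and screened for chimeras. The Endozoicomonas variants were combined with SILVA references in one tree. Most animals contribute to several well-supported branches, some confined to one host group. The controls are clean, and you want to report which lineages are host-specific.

Reporting every branch could count one symbiont several times. Each read, however accurate, represents just one of a genome's potentially divergent 16S copies.

To fix this, locate recurring differences between copies within complete genomes. Sort your variants and the SILVA entries by those sites, withhold ambiguous cases, and realign one type at a time. Around a third may belong outside the leading type.

Then run Bayesian, parsimony and maximum-likelihood inference. Even sorted data can yield trees differing in roughly two-thirds of their splits, so claim specificity only for clades present in all three.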